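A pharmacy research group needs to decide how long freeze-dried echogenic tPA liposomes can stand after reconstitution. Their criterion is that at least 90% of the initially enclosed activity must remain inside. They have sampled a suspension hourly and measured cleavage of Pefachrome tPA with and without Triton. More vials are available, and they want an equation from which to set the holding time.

Let external activity be X and enclosed activity be E. Small substrate reaches both, so intact and lysed rates each approximate X + E, and subtraction erases E.

Excess PAI-1 silences only X, leaving B = E + background. Detergent followed by PAI-1 leaves only background, D. The apparently uninhibited remainder is therefore the measurement: **E = B − D**, after correcting for Triton's effect on free tPA.

Repeat hourly, requiring **E(t)/E(0) ≥ 0.9**.

Findings elsewhere are mixed, so verify that intact and corrected lysed rates agree. If lysed is clearly higher, use E = lysed − (intact − B).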